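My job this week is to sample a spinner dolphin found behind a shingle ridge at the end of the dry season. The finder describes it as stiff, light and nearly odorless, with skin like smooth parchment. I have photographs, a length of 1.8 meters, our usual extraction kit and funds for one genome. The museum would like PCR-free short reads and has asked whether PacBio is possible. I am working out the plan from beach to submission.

The first thing most people would try is that handsome skin, and it probably would give the most and cleanest DNA. But it has taken a season of sunlight, and a high concentration would hide any fragmentation. Muscle that dried under cover may hold longer molecules, so I'll build the plan around freezing some.

First I'll score the carcass: 1 is just dead, 2 fresh, 3 moderately decomposed, 4 in advanced decomposition and 5 mummified. At 1–3, skin would do, frozen or in ethanol. At 4, I'd expect fragmentation everywhere and plan a degraded-DNA library. This sounds like a 5, where muscle can actually be better than at 4.

Next comes the essential part. I'll cut deep muscle below and behind the dorsal fin, bag it without ethanol and freeze it at −20 °C. Room-temperature ethanol tends to leave muscle DNA more broken, and chilled ethanol is untested. Yields swing from almost nothing to around 100 ng/µL, so I'll take enough for several extractions. That should compensate, though I can't count on it.

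I'll also put skin in 96% ethanol, which suits skin this far gone better than freezing. Blubber is my last resort.

At the bench, I'll digest muscle for about 1.5 hours and skin overnight. Then I'll get a DNA integrity number for each extract by automated electrophoresis. The evidence for muscle is narrow and labs disagree, so this is my check that it holds here.

I'll compare integrity, quantity and purity with the provider's requirements one by one. Below about 20 ng/µL, absorbance ratios are too unreliable to justify discarding an extract. Before spending the budget, I'll order shallow sequencing to measure the dolphin fraction, since long DNA might be bacterial.

I'll tell the museum that PCR-free short reads are plausible but not assured, and that even the muscle is unlikely to qualify for PacBio.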